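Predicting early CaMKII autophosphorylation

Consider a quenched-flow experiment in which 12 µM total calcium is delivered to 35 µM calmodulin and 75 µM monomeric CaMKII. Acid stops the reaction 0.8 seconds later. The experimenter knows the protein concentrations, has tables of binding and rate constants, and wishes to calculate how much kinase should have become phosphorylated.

Integrate rate equations for calmodulin carrying zero, one or two ions on each lobe, both free and kinase-bound, while conserving calcium. Let bound subunits pair and phosphorylate at about 1 per second when fully loaded, and 10 to 20 times slower with one full lobe.

With little calcium and little time, few calmodulins fill completely. Calculating that population from an equilibrium equation can overpredict phosphorylation roughly a hundredfold, swamping the severalfold underestimate from ignoring binding by partly loaded calmodulin. These factors lack experimental validation, so check predictions against a measured time course.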